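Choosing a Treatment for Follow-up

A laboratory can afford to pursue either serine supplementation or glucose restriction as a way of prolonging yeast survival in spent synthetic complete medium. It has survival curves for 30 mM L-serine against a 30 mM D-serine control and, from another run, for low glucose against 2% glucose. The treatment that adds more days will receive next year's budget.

Rerun both treatments beside untreated cultures, and rank them by mean lifespan minus the untreated mean. Subtracting D-serine shortchanges L-serine, because D-serine, although ineffective at 5 mM, gives a smaller extension of its own at 10–30 mM. It does so without replacing L-serine nutritionally or, at 10 mM, altering pH, so excluding those mechanisms cannot prove inactivity. The ranking could reverse. Since this pattern is known from one strain and medium, compare L, D and untreated cultures at each dose, and do likewise with mutants before crediting a pathway.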